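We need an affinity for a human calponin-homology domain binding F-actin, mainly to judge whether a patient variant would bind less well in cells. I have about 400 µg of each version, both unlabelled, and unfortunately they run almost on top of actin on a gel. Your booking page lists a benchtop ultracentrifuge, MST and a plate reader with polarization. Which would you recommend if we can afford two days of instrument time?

I'd use the ultracentrifuge for co-sedimentation, but measure what disappears from the supernatant. Nearly all the actin pellets, which largely removes your gel overlap without labelling anything.

Hold the domain at 1 to 2 µM and titrate phalloidin-stabilized F-actin through 0, 1, 2, 5, 10, 20, 40 and 60 µM, since these domains often bind in the micromolar to tens of micromolar range. Use 10 mM imidazole pH 7.0, 100 mM KCl, 2 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 1 mM DTT. Triplicate 50 µL reactions will take at most about 100 µg of each version.

Pre-spin both domains, incubate with actin for 30 minutes at room temperature, then spin at 100,000 g for 25 minutes. Use cut tips for the viscous actin, and sample only the top half of each supernatant. Run actin-only blanks at every concentration to subtract residual actin from the Coomassie signal. If that background is too high, use a fluorescent western against the domain or its tag, with a dilution series.

Fit fraction depleted against actin concentration with the quadratic binding equation. Spend day one finding the range and day two on replicates, always spinning wild type and variant together. Even without saturation, you can compare their relative binding.

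Polarization is the better fallback if binding proves submicromolar. Label a little wild type and compete it off with each unlabelled version, so the dye cannot bias the comparison. I'd skip MST, because long, viscous filaments make it hard to interpret.

To judge behaviour in cells, also compare solubility after an hour at 37 °C, and melting temperatures if you can, since a variant may bind normally on the bench yet misfold at body temperature. Be prepared for tighter binding too, as several disease variants in alpha-actinin and filamin increase affinity.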